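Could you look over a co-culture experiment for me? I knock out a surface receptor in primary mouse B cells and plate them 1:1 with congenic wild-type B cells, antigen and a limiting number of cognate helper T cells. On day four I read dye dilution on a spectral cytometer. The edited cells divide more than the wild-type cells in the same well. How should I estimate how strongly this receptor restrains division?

The usual approach is to subtract wild-type from knockout division within each well, which assumes that the wild-type cells are unaffected. Both populations need the same scarce helpers, so much of the gap could come from wild-type cells losing help.

Plate knockout:reference and control-edited:reference wells in parallel, in equal numbers. Use one wild-type reference preparation per run, and match markers, ratio, density, antigen and helper numbers. Score the highly divided fraction within each population.

Estimate two differences with confidence intervals, using independent cell preparations as replicates. Knockout minus control-edited cells gives the knockout's change under competition. Reference cells beside knockouts minus reference cells beside controls gives the neighbors' change. The control-corrected gap equals the first difference minus the second, so it cannot tell you which population moved.

Attribute the gap to faster knockout division only if the interval for the neighbors' change excludes a meaningful share of it. Evidence for such shifts comes from one receptor in B cells in mice, so check whether a shift recurs in your cultures and grows with the knockout fraction.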